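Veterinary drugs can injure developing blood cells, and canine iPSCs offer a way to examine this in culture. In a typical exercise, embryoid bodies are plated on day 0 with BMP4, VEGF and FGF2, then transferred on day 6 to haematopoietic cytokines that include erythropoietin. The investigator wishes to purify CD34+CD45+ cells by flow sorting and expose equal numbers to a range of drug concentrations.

The harvest date largely decides whether there will be anything to test. After an endothelial-like CD34+ phase on days 3–5, double-positive cells become most evident on days 6–7, when round cells are only starting to detach. By day 9 they may be absent. Floating cells continue to multiply but are increasingly erythroid, so waiting for a rich suspension sacrifices the target.

Collection is therefore planned for day 7. Because this timing derives from one protocol and apparently one line, it should be verified by daily staining from day 5 through day 9. The best day maximises the following quantity.

Yield per well = viable cells per well × CD34+CD45+ fraction.

As a precaution, floating cells are retained at the medium change and later pooled with the gently dissociated adherent layer. Live, single, double-positive cells are then sorted. Larger screens require more wells of the same age. A 14-day methylcellulose assay checks colony potential, and drug responses are attributed to primitive-like progenitors, which may differ from those in adult marrow.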